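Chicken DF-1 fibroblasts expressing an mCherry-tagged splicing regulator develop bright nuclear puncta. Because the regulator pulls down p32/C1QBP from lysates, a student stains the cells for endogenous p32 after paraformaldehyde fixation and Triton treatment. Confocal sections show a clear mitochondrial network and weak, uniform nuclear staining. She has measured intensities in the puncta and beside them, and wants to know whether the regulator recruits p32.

After background subtraction, antibody intensity is proportional to p32 concentration times the fraction detected. Dividing punctum intensity by nearby nucleoplasmic intensity gives

A = R × D,

where R is true enrichment and D is detectability inside relative to outside. Reading A as R assumes that D equals one. Mitochondrial staining cannot establish this. Nor can anti-mCherry staining, because D depends on exposure of p32's own epitopes as well as penetration.

Finding D requires puncta with known R. She should put GFP at the N terminus of p32 lacking roughly its first 75 residues, avoiding mitochondrial import while retaining the epitopes. She then expresses it with and without the regulator, and applies the same anti-p32 protocol with a far-red secondary. The GFP ratio G estimates the fusion's R, so D ≈ A/G, provided diffuse fusion stains. Weak expressers should be included.

With G well above one, A near G validates an endogenous finding of "no detectable enrichment". A near one leaves recruitment undetermined. Evidence for such losses is only qualitative, so D serves as a check and should not be used as a correction factor.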